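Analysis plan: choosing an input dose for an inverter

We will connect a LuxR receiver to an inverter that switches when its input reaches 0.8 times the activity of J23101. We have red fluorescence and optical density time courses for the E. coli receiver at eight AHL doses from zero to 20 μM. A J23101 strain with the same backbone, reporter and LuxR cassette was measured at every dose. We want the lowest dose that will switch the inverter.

The dose prediction depends on the denominator, so we will use only the zero-AHL J23101 wells as the reference. LuxR and AHL together can repress J23101, modestly between 10 nM and 1 μM and severalfold near 20 μM. Dividing dose by dose could therefore make the receiver appear to reach 0.8 while it is still too weak to switch the inverter.

For each well, we will subtract backgrounds from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth. Activity in Relative Promoter Units will be S(receiver at each dose)/S(J23101 without AHL). We will select the lowest dose at which this reaches 0.8, or report that none does.

The dosed reference wells will serve only to estimate repression, r = 1 − S(with AHL)/S(without AHL). Matched normalization would overstate the input by 1/(1 − r), even with normal growth. Evidence for this effect is limited, so we will borrow no correction factor. Before calling any drop specific, we will confirm that it disappears without LuxR and spares a PlacIQ control carrying LuxR.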